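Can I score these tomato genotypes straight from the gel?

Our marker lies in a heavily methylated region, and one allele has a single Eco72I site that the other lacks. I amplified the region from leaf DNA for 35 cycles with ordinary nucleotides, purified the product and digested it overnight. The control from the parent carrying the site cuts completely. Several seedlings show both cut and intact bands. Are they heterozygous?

Best answer: Yes, score them as heterozygous, provided your no-template control is clean. Methylation complicates an Eco72I digest when the molecules in the tube carry it. A site methylated on both strands resists, while one methylated on either strand alone can be roughly half cut overnight, giving a similar mixed pattern. But you digested a PCR product made with ordinary nucleotides, so essentially every molecule is unmethylated, whatever its state in the leaf. Your parental control shows that the digestion conditions are sufficient, and you need no methylation calibration.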